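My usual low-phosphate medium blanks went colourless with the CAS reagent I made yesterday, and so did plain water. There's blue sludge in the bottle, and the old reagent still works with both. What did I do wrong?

Your dye complex has precipitated, leaving the blue in the sludge. Since water fails too and the old reagent works, the fault is in the new batch, which needs remaking. The likely causes, in order, are these.

- The HDTMA was too low or incompletely dissolved, as too little detergent precipitates the complex. Check the weighing and warm it to about 35 °C until clear.
- The mixing was reversed or too fast. Add the iron and dye mixture slowly to the stirred HDTMA.
- The buffer or iron stock was wrong. Check that the failed batch is near pH 5.6, and whether you used piperazine hexahydrate in place of anhydrous.

For the standard 100 mL, dissolve 21.9 mg HDTMA in about 40 mL water. Mix 1.5 mL of fresh 1 mM ferric chloride in 10 mM HCl with 7.5 mL of 2 mM CAS, and stir this in slowly. Separately dissolve 4.307 g anhydrous piperazine in 30 mL water, carefully bring it to pH 5.6 with about 6.25 mL concentrated HCl, cool, add it last and make up to volume.

Store it in plastic in the dark at room temperature, since cold can bring HDTMA out of solution. Compare a water blank with the old reagent at 630 nm the next morning. If it precipitates again, replace the HDTMA and CAS stocks.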